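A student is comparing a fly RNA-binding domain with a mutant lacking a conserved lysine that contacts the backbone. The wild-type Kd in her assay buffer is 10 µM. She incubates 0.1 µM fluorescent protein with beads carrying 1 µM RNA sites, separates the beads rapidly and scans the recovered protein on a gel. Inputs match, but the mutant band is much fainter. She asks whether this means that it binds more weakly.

The band reflects the bound fraction f. Mass action gives bound/free protein = free sites/Kd. With total sites R in excess, f/(1 − f) ≈ R/Kd, so f ≈ R/(R + Kd).

When an extended interface keeps Kd far below R, f stays near one and a lost contact can go unseen, although reports are mixed. Here Kd is ten times R, so f is only 9%, and fivefold weakening would give 2%. The band therefore responds to affinity. She should read it as weaker binding, normalize to input and confirm by titration.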